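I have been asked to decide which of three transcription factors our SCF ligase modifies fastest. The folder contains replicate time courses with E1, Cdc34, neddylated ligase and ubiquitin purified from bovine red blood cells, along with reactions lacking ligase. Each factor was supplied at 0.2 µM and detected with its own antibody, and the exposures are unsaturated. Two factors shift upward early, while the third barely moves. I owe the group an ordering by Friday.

I should go ahead and rank the factors from these blots. For each one, I will measure the unmodified band, U, and calculate conversion as 1 − U(t)/U(0). Then I will take the early slope, subtract the slope without ligase, and compare replicates to see whether the two faster factors can be separated. Ladder darkness will not help, since the antibodies differ.

When would I distrust a laggard like the third factor? I would hesitate if the ubiquitin carried His6, because that tag can hold back one substrate while leaving another substrate of the same ligase alone. Shared reagents and two good performers would then be no assurance, and I would need a repeat with untagged ubiquitin. But ours came from red blood cells. It is the native protein and has no tag, so there is nothing to swap.

If the slopes confirm my impression, I will report the third factor as the slowest with Cdc34 in vitro. Should anyone want to know why, I would look at E2 choice, folding, ligase binding and priming modifications.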